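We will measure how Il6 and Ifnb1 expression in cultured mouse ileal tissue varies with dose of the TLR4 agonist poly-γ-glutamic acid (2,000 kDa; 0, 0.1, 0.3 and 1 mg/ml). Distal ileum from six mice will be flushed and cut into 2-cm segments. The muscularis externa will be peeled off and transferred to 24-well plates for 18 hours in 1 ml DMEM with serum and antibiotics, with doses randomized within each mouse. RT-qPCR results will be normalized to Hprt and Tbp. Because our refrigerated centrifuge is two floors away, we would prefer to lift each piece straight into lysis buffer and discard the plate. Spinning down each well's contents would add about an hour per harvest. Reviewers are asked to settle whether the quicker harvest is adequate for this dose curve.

Let's ask what we would throw away with the plate. Lifting the tissue loses any cells that have left it, and that would bend the curve if higher doses drove the cells expressing Il6 or Ifnb1 into the medium. With mucosa we would take this seriously, because epithelium sheds heavily in culture. But we are culturing peeled muscularis, a coherent sheet with its muscle cells, neurons, glia and resident macrophages embedded in matrix.

Could the top dose change that? More stimulation should induce more transcript, but pushed far enough it could injure the tissue or mobilize its responding cells. Over several days we might see substantial outgrowth or breakdown. At 18 hours, a thin sheet in medium with serum should remain intact, and there is no circulation to supply a loose inflammatory infiltrate. Macrophages that did crawl out would tend to stick to the plastic, so spinning the medium would mostly miss them anyway. We would chiefly gain debris and damaged cells from the cut edges, and our question concerns expression in the tissue.

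We should also consider the polymer, since a 2,000 kDa polyanion could interfere with RNA extraction if enough came along. Lifting carries over only a film of medium, purification removes more, and Hprt and Tbp correct for general differences in yield, as they do for the size of the piece. Pelleting would offer no improvement there. Secreted cytokines are lost with the medium, but we are measuring their messenger RNAs inside cells.

Finally, the extra hour has a cost of its own. Both transcripts are short-lived and Il6 responds to handling, so a delay before lysis risks changes that our reference genes would not correct. We would be accepting that risk to recover very little relevant RNA.

We can therefore tell the reviewers with good confidence that the quicker harvest is adequate. We lift each piece straight into lysis buffer and discard the plate.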